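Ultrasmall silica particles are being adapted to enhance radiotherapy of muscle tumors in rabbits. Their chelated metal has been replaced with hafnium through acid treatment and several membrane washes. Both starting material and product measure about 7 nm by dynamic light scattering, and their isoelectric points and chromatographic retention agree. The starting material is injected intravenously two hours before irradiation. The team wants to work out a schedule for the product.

Answering "two hours" could put the beam through tissue whose blood is still rich in hafnium. Scattering scales with diameter to the sixth power, so a 4 nm particle contributes one sixty-fourth as much as an 8 nm particle. Washing away small particles therefore barely changes the reading, yet removes those the kidneys filter fastest.

Taylor dispersion with ICP-MS detection instead weights by metal mass. In a capillary of radius r at mean speed u, flow stretches a plug while radial diffusion D limits spreading, giving a dispersion coefficient K = r²u²/(48D). At mean elution time t, temporal variance is σ² = 2Kt/u². Hence D = r²t/(24σ²), and diameter is kT/(3πηD), for thermal energy kT and viscosity η. Apply this to both materials, separating fragments with a sum of Gaussians.

Size only suggests clearance, so timing must come from animals. At treatment dose, measure both materials at 1, 2, 4 and 24 hours and 7 days, in at least three rabbits each. Select a time when tumor metal stays high after blood and adjacent tissue levels drop.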